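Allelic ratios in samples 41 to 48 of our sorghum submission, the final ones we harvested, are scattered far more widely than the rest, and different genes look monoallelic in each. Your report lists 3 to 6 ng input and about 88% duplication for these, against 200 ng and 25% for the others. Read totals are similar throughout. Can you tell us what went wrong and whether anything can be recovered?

The low input is almost certainly the cause. At 3 to 6 ng, few original molecules made it into each library, and PCR copied those repeatedly. A gene represented by a handful of molecules can look monoallelic by chance, which is why the genes differ between samples. Despite similar totals, these eight have only about a sixth as many distinct reads.

The best recovery is to remake the libraries, since deeper sequencing would mostly add duplicates. First measure any remaining RNA by Qubit and check its integrity. Plenty of intact RNA points to a dilution or quantification error, and we can simply start again from that tube. Little but intact RNA suggests a poor extraction, while degradation suggests delayed freezing or thawing late in the harvest. In those cases, re-extract from spare frozen tissue, testing one sample first and aiming for the same 200 ng. If only a few nanograms are available, use a low-input kit with UMIs.

Without more material, deduplicate all samples alike, keep genes with at least 30 distinct informative fragments, and use a beta-binomial model with dispersion estimated per sample. That should rescue highly expressed genes, but don't trust monoallelic calls from these eight alone. Run the analysis with and without them, and check whether they all belong to one treatment or genotype, because that could make regrowing them worthwhile.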